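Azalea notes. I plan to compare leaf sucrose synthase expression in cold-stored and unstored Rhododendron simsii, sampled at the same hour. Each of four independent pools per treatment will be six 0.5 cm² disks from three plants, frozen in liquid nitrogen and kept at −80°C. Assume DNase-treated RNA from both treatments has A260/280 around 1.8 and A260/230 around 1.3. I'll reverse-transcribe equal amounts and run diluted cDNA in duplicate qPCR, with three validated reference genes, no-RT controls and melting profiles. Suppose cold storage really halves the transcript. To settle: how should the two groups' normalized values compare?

What catches my eye is the A260/230 of 1.3. Azalea leaves are rich in phenolics and polysaccharides, and extraction can leave guanidinium salts behind, so something may be travelling with my RNA. Could it inhibit reverse transcription or PCR? It could, but the ratio is a poor measure of inhibition, since harmless traces of guanidinium thiocyanate depress it. Diluting the cDNA weakens PCR inhibition, and any general loss during reverse transcription also affects my reference genes. To erase a halving, contaminants would have to shift sucrose synthase by a whole cycle relative to those references, in one treatment only. With similar purity in both groups, that seems unlikely.

Then I think about the handling. Punching disks wounds the leaf, and sucrose synthase can respond to stress, but prompt freezing leaves little time for new transcription. Liquid nitrogen and −80°C storage arrest metabolism, so they won't act as a second cold treatment. Heating DNase-treated RNA with divalent cations can fragment it, but both groups get the same treatment and short amplicons tolerate modest damage. The no-RT controls cover surviving DNA, and the melting profiles cover stray products.

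I therefore expect the cold-stored group's normalized expression to be about 0.5 times the unstored group's. At near-perfect amplification efficiency, that means a reference-corrected Cq about one cycle higher, or a ΔΔCq of roughly +1, with some scatter among pools. The purity readings give me no reason to change the plan.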